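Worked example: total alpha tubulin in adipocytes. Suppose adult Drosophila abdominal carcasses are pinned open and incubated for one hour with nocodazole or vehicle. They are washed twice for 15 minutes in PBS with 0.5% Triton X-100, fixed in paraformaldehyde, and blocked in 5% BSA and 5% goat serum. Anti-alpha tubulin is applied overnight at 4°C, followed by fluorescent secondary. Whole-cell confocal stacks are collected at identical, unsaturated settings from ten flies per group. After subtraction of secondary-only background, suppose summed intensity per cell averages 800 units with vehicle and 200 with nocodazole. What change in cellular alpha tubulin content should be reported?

The arithmetic gives a 75% fall in signal, but this represents total alpha tubulin only if both groups retain their tubulin equally until fixation. Here the tissue spends 30 minutes in 0.5% Triton X-100 before it meets paraformaldehyde. On unfixed cells, that wash dissolves membranes and lets soluble proteins escape, leaving mainly material attached to the remaining cytoskeleton.

Nocodazole shifts tubulin from microtubules into soluble dimers, which are exactly what the wash removes. Treated cells can therefore begin with the same total as controls and finish with far less. The effect is easily large enough to explain the result: if vehicle cells retained 60% of their tubulin and treated cells 15%, as an illustration, identical starting contents would give the observed fourfold difference. PBS is also a poor microtubule-stabilising buffer, so some polymer may be lost, and even the vehicle value is not a total. Identical imaging settings and background subtraction cannot restore extracted protein.

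A real decrease is conceivable, because free tubulin suppresses its own synthesis. However, tubulin is generally long-lived, and losing three quarters within an hour would require exceptionally rapid degradation. Detergent effects on antibody access are also a minor concern, since both groups receive the same exposure and there is little reason for access alone to differ fourfold.

No change in cellular alpha tubulin content can be reported from these data. The supportable statement is that detergent-resistant alpha tubulin staining fell by 75%, consistent with microtubule depolymerisation, while total content probably changed little. To measure the total, the carcasses should be fixed immediately after treatment, with any rinse kept brief and detergent-free, and permeabilised only afterwards. An immunoblot of whole, unextracted fat body lysate would provide an independent check.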